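A plant virologist would naturally assume that two colour reporters on one plasmid found equal shares of the genomes replicating in a cell. They needn't. Imbalance makes two-colour cells scarce, and a calculation that insists on equality reports too few founders. My note from this reading is that a wrongly imposed number gets paid for by whichever number is estimated.

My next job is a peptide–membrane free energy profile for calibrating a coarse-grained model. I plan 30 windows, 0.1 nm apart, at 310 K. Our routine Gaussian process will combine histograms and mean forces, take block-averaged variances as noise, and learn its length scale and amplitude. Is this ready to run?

I too would be dictating one quantity and estimating another, so any error in the first can migrate. Noise corresponds to colour share, and length scale to founder number. Block averaging captures sampling error but misses kernel mismatch. Faced with that extra scatter, the fit can shorten its length scale, and I'd be calibrating against spurious wiggles.

The plan needs changing. However good my block averages are, I'll infer one noise variance for histogram values and another for mean forces, jointly with the kernel. I'll sample all four parameters under broad priors on their logarithms, allowing noise well above sampling error. Before calibrating, I'll check for multiple modes or a length scale far below 0.1 nm.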